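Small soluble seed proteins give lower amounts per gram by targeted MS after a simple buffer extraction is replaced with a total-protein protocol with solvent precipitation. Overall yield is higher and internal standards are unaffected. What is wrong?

Most likely the small proteins are staying in the supernatant during precipitation. Many, including LTPs and 2S albumins, are appreciably soluble in aqueous solvent. Storage proteins dominate total yield, and standards added afterwards cannot see the loss.

The causes worth checking, in order, are these:

1. They are lost in the supernatant or washes. Skip precipitation and digest directly from deoxycholate, or try four volumes of acetone with 20 to 100 mM sodium chloride, since salt improves recovery.
2. They extract less well in the new solvent. For salt-soluble wheat amylase/trypsin inhibitors, a hot propanol/DTT workflow can recover less than plain ammonium bicarbonate. This may not hold everywhere, so check each target by re-extracting the seed residue with your old buffer.
3. They precipitate but don't redissolve. Avoid overdrying, and dissolve the pellet in 8 M urea or 1% deoxycholate with reductant.
4. They digest poorly in the richer extract, being compact and often trypsin inhibitors. Reduce and alkylate thoroughly, scale trypsin to the new protein load at about 1:25, and add Lys-C.

To tell these apart, split one old-style buffer extract, digest half directly and precipitate the rest. Measure the redissolved pellet, any residue, and the dried supernatant with washes, all per gram of seed. If extraction and precipitation recover everything, test the new extract with more enzyme, and check that your calculation allows for digesting a smaller fraction of it.

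If recovery stays poor, keep the buffer extraction for these targets and use the total protocol for the rest.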